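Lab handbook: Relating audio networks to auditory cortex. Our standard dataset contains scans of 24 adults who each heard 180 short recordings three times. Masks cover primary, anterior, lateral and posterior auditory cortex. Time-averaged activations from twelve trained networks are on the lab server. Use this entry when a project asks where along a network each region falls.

1. Fit cross-validated ridge regressions from each layer to each voxel. Divide squared held-out correlations by the product of measured and predicted reliabilities to correct for noise. Take each participant's median best layer per region.
2. Also run representational similarity analysis, because it penalizes extra features that regression can ignore. Compute 1 − Pearson r between patterns for all recording pairs. Select the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out recordings.
3. Keep networks that outpredict a spectrotemporal filterbank. To make them comparable, calculate depth as (index − 1)/(layers − 1), averaged over participants.
4. Most importantly, correlate depths across network-region pairs between metrics, and between participant halves within each. Resampling one metric hides metric dependence. If halves agree much better than metrics, further scanning is unlikely to help. If halves disagree, the assignments are noisy.
5. Test regional differences under each metric with paired signed-rank tests across networks. Permuting weights within layers should erase an ordering that reflects training.
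6. Plot both results together, and claim only what they share, which may be the ordering alone.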